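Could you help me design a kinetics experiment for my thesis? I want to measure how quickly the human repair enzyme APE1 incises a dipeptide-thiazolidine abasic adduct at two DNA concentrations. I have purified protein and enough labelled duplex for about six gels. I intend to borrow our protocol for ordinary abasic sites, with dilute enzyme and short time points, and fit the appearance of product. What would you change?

Change the buffer first. Standard conditions, with 10 mM MgCl2 at pH 7.5, leave almost nothing to fit, and magnesium does most of the damage. Keep them as a comparison, but measure kinetics at 30°C in 30 mM HEPES-NaOH pH 6.8, 0.1 mM MgCl2, 50 mM NaCl, 5 mM DTT and 0.2 mg/ml BSA. Correct for EDTA carryover.

Spend two gels titrating APE1, one per DNA concentration. As a guide, 6 nM duplex needs 10–20 nM enzyme to saturate.

Use two more for saturated time courses spanning 5–40 minutes. Expect a faster opening five minutes, followed by a half-life of around a quarter of an hour. Fit disappearance of the adduct band, since AP contamination inflates the 5′-labelled product. For the slower phase, the half-life is ln 2 divided by the fitted rate constant.

Give the fifth gel to no-enzyme, APE1 plus 10 mM EDTA, AP and lesion-free controls. Use the last for 3′-labelled substrate, and report your rate as adduct incision once you see a peptide-bearing fragment lagging behind the AP product.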